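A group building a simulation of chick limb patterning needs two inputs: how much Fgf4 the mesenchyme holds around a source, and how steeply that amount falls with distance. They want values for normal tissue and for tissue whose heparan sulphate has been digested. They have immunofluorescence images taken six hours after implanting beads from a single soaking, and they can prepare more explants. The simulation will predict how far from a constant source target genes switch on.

The required measurements follow from how a profile forms.

Let q(s) be the bead's output at time s. Let G(d, u) be the signal that one unit of released protein contributes at distance d after a delay u. In the simplest, linear picture,

I(d, t) = ∫ q(s) G(d, t − s) ds, integrated from 0 to t.

The simulation needs tissue behaviour, G, but the images also depend on q. Equal soaking fixes only the starting load. If digested tissue speeds release or destabilises the protein, its profile can be strong early and faint later. Fitting that late profile would build a failing bead into a model of a constant source. Dividing by final bead signal cannot be trusted either, because the integral contains the whole history of output.

The source must therefore be followed over time.

1. Fix both groups in parallel at several times, such as one, two, four and six hours.
2. Measure a thin band just inside every bead's edge, adding a shorter common exposure if it saturates.
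3. Measure tissue in 10 µm rings to about 200 µm. Subtract the corresponding blank-bead backgrounds from both measurements, and scale to the earliest controls' mean innermost ring.
4. Calculate each profile's area. Fit an exponential, log I = a − kd, and a power law, log I = a + b log d, choosing by residuals.
5. Compare bead signals by two-way ANOVA with confidence intervals. Check the intercepts too, although these come from tissue and cannot replace bead readings.
6. Take the model's areas and slopes from times when beads match, and report any later depletion. Without a matched time, source and tissue effects remain inseparable.
7. Treat values as steady only if successive profiles agree within that group.

Evidence for such depletion is narrow, so let these bead readings establish the usable window for Fgf4.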